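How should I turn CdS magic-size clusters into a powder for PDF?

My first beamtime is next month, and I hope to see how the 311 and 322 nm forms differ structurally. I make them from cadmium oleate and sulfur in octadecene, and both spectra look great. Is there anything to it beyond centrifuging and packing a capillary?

Best answer: Most people would crash them out, dry them and refrigerate both vials. Unfortunately, purifying oleate clusters can produce conventional quantum dots, making your PDF look too large and ordered. Use phenylacetate as the ligand from the synthesis onward.

The fridge won't preserve both forms, either. Dry 322 nm material can convert to 311 nm at 15 °C, while 50 °C reverses it. Manage each sample's temperature from drying to data collection, and keep storage short.

Experience varies by lab, so take spectra around every wash and after beamtime, looking for peak movement or added redder absorption.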